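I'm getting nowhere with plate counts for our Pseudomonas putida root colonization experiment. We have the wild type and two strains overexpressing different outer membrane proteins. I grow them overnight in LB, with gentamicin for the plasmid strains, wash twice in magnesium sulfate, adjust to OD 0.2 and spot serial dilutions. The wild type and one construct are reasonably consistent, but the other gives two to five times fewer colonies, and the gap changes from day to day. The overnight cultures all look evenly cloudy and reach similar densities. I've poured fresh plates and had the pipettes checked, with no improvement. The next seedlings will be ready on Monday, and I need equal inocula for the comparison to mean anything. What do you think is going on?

My best bet is that this outer membrane protein makes the cells stick together. A clump gives only one colony, so counts fall and vary with handling. Small clumps can leave a culture evenly cloudy, or may form only when you pellet the cells in magnesium sulfate, since some surface proteins make cells hard to separate once they are packed together.

Look at all three strains by phase contrast today, before and after washing, and note whether that strain's pellet disperses more slowly under the same gentle mixing. If that strain clumps, split the suspension and compare counts with and without vigorous pipetting and vortexing in 0.01 to 0.05% Tween 20, which also limits losses on plastic. Try a gentler spin and PBS washes alongside. If counts recover as the clumps disappear, you have your answer.

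If the cells are single, the next likeliest cause is that overexpression damages the envelope, leaving cells that add to OD but don't grow. Compare CFU per OD before and after washing, with a live/dead stain if you have one. A loss during washing calls for gentler handling, while low viability beforehand calls for a fresh exponential culture or less expression.

If your counting plates contain gentamicin, spot the same dilutions on plain LB too. More colonies there suggests plasmid loss or increased antibiotic sensitivity, and patching them back onto gentamicin separates the two, as cells that lost the plasmid won't grow.

For Monday, use whichever preparation gives consistent counts, treat all three strains identically, and rinse out any Tween before it reaches the seedlings. Don't simply add two to five times more of the problem strain, because if it clumps, you may already have about the right number of cells. If the clumps won't disperse, match the inocula by total protein, or set the OD before washing if the cells are still single then. Plate the actual inocula for your records.

Clumping would also make you undercount this strain when you recover it from roots, so a good colonizer could look poor. Check those suspensions under the microscope too, and use qPCR if clumps persist.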